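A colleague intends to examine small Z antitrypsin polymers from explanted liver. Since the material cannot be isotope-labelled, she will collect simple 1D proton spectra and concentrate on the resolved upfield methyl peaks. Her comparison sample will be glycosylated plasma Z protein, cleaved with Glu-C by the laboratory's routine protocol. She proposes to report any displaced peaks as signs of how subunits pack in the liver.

The plan rightly matches variant and glycosylation, but the protease should change. Glu-C cleaves at P5–P4, four residues before the canonical bond, and that choice itself moves methyl signals around the base of sheet A. Working in 1D offers no escape, since the upfield region includes valines 145, 173, 311 and 321, where a difference from Glu-C-cleaved protein cannot alone be credited to polymerisation. With so few resolved signals, her whole packing argument could rest on the comparison sample.

Protein cut at P1–P1′ by chymotrypsin matches small liver Z polymers more closely in the peaks that 1D resolves. She should treat her plasma Z protein overnight at 37 °C with bovine chymotrypsin, using one mole of enzyme per 1.5 moles of antitrypsin, and then add protease inhibitors. Anion exchange (20 mM Tris, pH 8.0, 0–1 M NaCl) will remove uncut protein and covalent complex. Both spectra should be collected at 328 K in one buffer.

I recommend setting aside extra plasma protein to cover what the complex consumes, and proceeding with chymotrypsin.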